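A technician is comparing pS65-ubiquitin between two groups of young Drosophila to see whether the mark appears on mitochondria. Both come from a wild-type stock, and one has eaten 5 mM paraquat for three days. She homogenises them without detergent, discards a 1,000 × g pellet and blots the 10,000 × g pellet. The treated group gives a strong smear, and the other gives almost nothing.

**1. What would a hurried rejection of her result get wrong?**

It would apply a problem of untreated parkin-null flies to a preparation that works. In those mutants, the mark accumulates on chronically swollen, disrupted mitochondria that probably escape the usual pellet, so whole flies must be lysed in detergent. Her flies have functional parkin and their signal was induced by paraquat. Ordinary mitochondrial fractions recover that signal well enough for her question.

**2. How should she proceed?**

She should keep her fractionation, working cold with protease and phosphatase inhibitors. She should load equal protein, normalise to a total-protein stain and repeat with independent groups. Removal of the smear by USP2 would confirm that it represents ubiquitin conjugates. She can then report that paraquat raises pS65-ubiquitin in the mitochondrial fraction.

**3. Does the nearly empty lane mean that untreated flies have none?**

No. Young wild types contain traces, whose detection requires milligrams of mitochondria, phosphopeptide enrichment and mass spectrometry. She should describe their level as below reliable detection on this blot.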